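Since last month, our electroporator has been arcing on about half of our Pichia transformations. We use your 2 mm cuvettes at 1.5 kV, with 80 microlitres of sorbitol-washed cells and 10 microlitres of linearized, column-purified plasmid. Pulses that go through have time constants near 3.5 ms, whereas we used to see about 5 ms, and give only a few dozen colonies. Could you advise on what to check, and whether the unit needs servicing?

The likeliest cause is salt in the sample, so the unit probably doesn't need servicing. Your voltage and volumes are standard, and extra conductivity explains both the arcing and the shorter time constant.

To check, confirm the settings (25 µF and 200 ohms, if adjustable), then pulse these in new, chilled cuvettes: 90 µL of fresh 1 M sorbitol, your current sorbitol, 80 µL of fresh sorbitol with 10 µL of DNA, and cells without DNA. Fresh sorbitol should give about 5 ms, and whichever other sample falls well below that points to the source.

- If it is the DNA, suspect carryover of column buffers, especially if the kit changed last month. Wash the column twice, spin it dry and elute in water. Keep the addition to 5 µL or less, or drop dialyse against water for 20 to 30 minutes to rescue an existing prep.
- If it is the cells, medium or lithium acetate is probably carrying over. Harvest at an OD600 of about 1.3 to 1.5, then wash twice in ice-cold water and twice in cold 1 M sorbitol, draining fully each time.
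- If it is your current sorbitol, remake it with ultrapure water in well-rinsed glassware, and check the water purifier.
- If all read normally but arcing continues, look at loading. Avoid reused cuvettes, tap out bubbles and dry the outside and the holder.

Once you are back at 4.5 to 5 ms, colony numbers should recover. Add 1 mL of cold sorbitol immediately after the pulse, and allow 1 to 2 hours at 30 °C before antibiotic selection.

If fresh sorbitol also arcs or reads low with a different water source and cuvette lot, or the holder contacts are pitted or scorched, stop using the unit and contact us for service. Please include the serial number, cuvette lots and test readings.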